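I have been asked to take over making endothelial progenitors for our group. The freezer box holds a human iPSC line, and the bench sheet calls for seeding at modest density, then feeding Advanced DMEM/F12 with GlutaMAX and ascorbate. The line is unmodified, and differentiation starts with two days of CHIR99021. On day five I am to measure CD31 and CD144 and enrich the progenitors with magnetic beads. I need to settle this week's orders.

Does this medium need changing? It would if I were driving pluripotent cells directly with doxycycline-induced ETV2 alone. There, insulin lowers purity, Advanced DMEM/F12 performs poorly, and I would want nearly confluent cells in plain DMEM/F12.

But my cells carry no transgene. CHIR99021 takes them through mesoderm, which is the route this medium and seeding density were chosen for. I have no reason to transfer conditions from direct ETV2 induction. I will order Advanced DMEM/F12, GlutaMAX and ascorbate, follow the bench sheet, and stain and enrich on day five as usual.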